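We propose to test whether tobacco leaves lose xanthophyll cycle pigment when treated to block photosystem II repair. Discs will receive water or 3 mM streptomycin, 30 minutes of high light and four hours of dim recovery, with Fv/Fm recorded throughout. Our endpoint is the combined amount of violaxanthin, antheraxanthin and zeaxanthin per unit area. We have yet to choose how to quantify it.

I first wondered whether the blocker might reach a second process feeding your endpoint. That happens when BAPTA-AM, used to probe calcium's role in mitochondrial clearance, also stalls general autophagy. Streptomycin does have such a reach: it slows the nuclear-encoded zeaxanthin epoxidase in leaves, apparently indirectly, even when Fv/Fm matches controls.

To mislead you, though, that slowing would have to change the number you report. Epoxidation turns one member of your trio into another, molecule for molecule. It may well lag here, but the sum is the same at any stage of conversion.

Use ordinary HPLC. Freeze discs of known area before exposure and after recovery, quantify each pigment against its standard, add the molar amounts, and compare the change in that total between treatments.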